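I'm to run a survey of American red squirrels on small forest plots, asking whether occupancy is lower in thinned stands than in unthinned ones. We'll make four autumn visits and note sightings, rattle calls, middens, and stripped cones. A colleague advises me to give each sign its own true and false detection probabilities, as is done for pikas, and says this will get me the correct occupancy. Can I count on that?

No, I can't count on it for a correct figure. What it is known to do, in American pikas, is lower estimated initial occupancy by about a quarter relative to the standard pooled model. Even there, greater accuracy hasn't been shown, because scarce but real sign on lightly used plots could be written off as error. Still, simply pooling my signs would accept every distant rattle as a resident. For squirrels, I should start by finding out whether such records affect the stand comparison.

I'll record each sign as present or absent on every plot visit, ignoring weathered cones and disused middens. Each observation also gets a grade, which costs almost nothing. A squirrel clearly seen inside the boundary is unambiguous, as is a rattle from an animal I watch calling there. A rattle from an unseen animal, or cone debris that merely looks recent, is ambiguous.

Before autumn ends, I'll count the plots in each stand type that have produced nothing but ambiguous evidence. Then I'll run the standard occupancy model twice, once with all the records and once with those plots' records changed to zero. If my conclusion about thinning survives, the standard model stays and the job is done.

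If the conclusion changes, I'll return that same season to a sample of those plots, clear the cone debris from marked feeding spots, and revisit to look for new debris. I'll do the same on some plots with confirmed squirrels, to show that the procedure picks up residents.

Provided it does, finding many ambiguous plots empty will be my reason to try my colleague's model, with false detection fixed at zero for unambiguous observations. If most turn out to be in use, I'll try modeling uneven detection among plots instead.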